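An answer can be very steady as long as you keep asking in the same way, because your repeats preserve the very thing that would move it.

Take two sets of membrane vesicles, labelled to report fusion by fluorescence. Every replicate may agree, and the leakage controls may pass. Reverse the labelling, and a strong signal can turn weak, perhaps partly because some vesicles fuse repeatedly.

Or ask which layer of an artificial network most resembles a hearing area of the brain. Recruit new listeners and you get much the same layer. Score resemblance with a metric that weights features differently, and you often get another.

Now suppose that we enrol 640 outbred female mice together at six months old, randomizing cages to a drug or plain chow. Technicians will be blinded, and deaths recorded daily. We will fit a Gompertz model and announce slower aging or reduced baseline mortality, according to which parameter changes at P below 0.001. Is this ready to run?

Enrolling everyone together fixes the cohort, just as those experiments fixed the labelling or the metric. Our strict threshold ignores variation between cohorts, so either announcement could be wrong. The resemblance is only in the logic, and our remedy requires new animals.

Even an overwhelmingly significant split between slope and baseline can change sharply next time, while the hazard ratio repeats. So the plan is ready to test survival, but it cannot yet classify the drug. Add an independently enrolled cohort, fit the two separately, and attach a label only when the parameter changes match in direction and size.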